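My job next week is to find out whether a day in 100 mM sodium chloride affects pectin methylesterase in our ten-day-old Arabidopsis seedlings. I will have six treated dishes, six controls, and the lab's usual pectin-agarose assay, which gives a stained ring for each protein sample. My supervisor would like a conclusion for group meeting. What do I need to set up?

The natural first move is to compare rings from treated and control extracts. But those come out alike in Arabidopsis, even though salt in the gel strongly boosts measured activity and treated seedlings' soluble pectin shows stronger de-esterification signals. I would only be measuring extractable activity.

So I'll also split one control extract between gels with water or 100 mM NaCl added. I need 5 µg protein per well, equal buffer volumes and boiled controls on both, then staining after a night at 37°C.

Whatever those areas show, I need wall samples from both groups. I'll boil 2–3 mg alcohol-insoluble residue twice, for 1 h in 250 µL water each time, pool the liquid and dot 5 µg sugar. I'll probe with 2F4 in calcium-containing buffer and with JIM5, including controls de-esterified in Na₂CO₃ at pH 11.

Perhaps salt stimulates existing enzyme in the plant, though easier pectin extraction could also explain darker dots. I'll present the mechanism as open, and order the antibodies today.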